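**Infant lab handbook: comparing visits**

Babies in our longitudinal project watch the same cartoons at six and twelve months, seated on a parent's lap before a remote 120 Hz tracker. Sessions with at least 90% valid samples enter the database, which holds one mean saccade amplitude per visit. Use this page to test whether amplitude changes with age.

A paired test is the natural first choice, but unequal tracking between accepted visits can mimic development.

1. Compare percent invalid samples across visits, because even sparse gaps can truncate saccades. Adjustment requires overlapping ranges.
2. Fit `amplitude ~ visit + sex + (1 | baby)` with and without continuous `percent_invalid`. Include it even when age-related squirming explains the loss, because truncation is a recording error.
3. Publish both estimates with intervals. A change that disappears cannot be disentangled from tracking, although adjustment may also remove real development.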